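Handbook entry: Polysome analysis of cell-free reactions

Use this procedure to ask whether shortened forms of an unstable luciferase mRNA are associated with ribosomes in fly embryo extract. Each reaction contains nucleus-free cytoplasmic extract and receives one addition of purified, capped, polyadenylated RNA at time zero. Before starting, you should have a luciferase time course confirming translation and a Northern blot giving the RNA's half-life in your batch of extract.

In living cells, new transcripts can swamp decay fragments, which justifies a brief transcription block before freezing ribosomes. Here the RNA is added once and never replenished, so proceed without actinomycin D.

1. Incubate for about one half-life, so that decay is under way and signal remains adequate.
2. Add emetine, because ribosomes must stay on the RNA.
3. Separate the reaction on 15–40% sucrose to distinguish free from ribosome-bound material.
4. Probe both ends of the coding region separately, since 5′-to-3′ decay leaves fragments detected only by the 3′ probe.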